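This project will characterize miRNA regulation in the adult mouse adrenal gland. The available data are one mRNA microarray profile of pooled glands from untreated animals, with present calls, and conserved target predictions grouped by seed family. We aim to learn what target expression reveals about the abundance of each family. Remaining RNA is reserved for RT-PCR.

Only lowered targets will inform abundance predictions. Families with over 50 expressed targets will be shortlisted if their log expression falls below that of all expressed predicted targets in one-sided Wilcoxon and Welch tests (both p < 0.1).

Raised and unshifted families will both be reported as showing no detected repression, because elevation within one profile does not indicate greater scarcity. It may instead reflect long, GC-poor 3′UTRs, so we will compare these features across groups. Since small abundance differences remain possible, RT-PCR will compare each shifted group separately with the unshifted group.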